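# Checking what a broad-coverage qPCR assay counts

When you quantify a diverse gene in environmental DNA with broad primers and dye-based qPCR, a correctly sized band and a matching Sanger read can conceal a mixed product. With pooled primers for the alkane-degradation gene assA in fuel-contaminated groundwater, an assay can pass both checks, yet most sequence clusters recovered by reamplifying and deep-sequencing its product cannot be confirmed as target. Many match genes annotated with unrelated functions. Don't assume that missed variants make the count conservative.

## Why it happens

Off-target products can add to a count unnoticed because the dye reports all double-stranded DNA, gels cannot separate similar lengths, and Sanger reads hide individually rare sequences. The unrelated matches probably come from non-specific priming, either during qPCR or during reamplification with adapter-tailed primers and different cycling conditions.

However, the share of clusters is not the share of molecules. A few abundant target clusters could make up most of the product, with the rest being rare by-products, reamplification artefacts or poorly annotated targets.

## How to check

1. Clone the original qPCR product, without further PCR, from one high-count and one background sample. Sanger-sequence about 20 clones from each. If you already have amplicon reads, count the reads in each cluster instead, remembering that reamplification can shift proportions.
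2. Search the sequences as both DNA and protein against a general database. Read the annotations, since a strong match may be to another gene.
3. Work out what share of clones or reads is target, clearly unrelated or unmatched.
4. Use uncontaminated samples from the same site as a baseline. They can give an assA signal, but may hold real target, so they are not a specificity control.

## How far this reaches

Pooled primers for the toluene-degradation gene bssA can also give mostly unconfirmed clusters, though with few unrelated matches. Don't assume that the problem carries over to other primer sets, sample types or probe-based assays. Check their products before discounting their results.

A correct band and a matching Sanger read, with clean blanks, still show that the target is present.

## The decision

If most clones or reads are target and the gel shows no extra bands, large inflation from off-target product is unlikely, and you can keep the count. If many are clearly unrelated, the count is probably inflated. Confirm read-based results by cloning, then try redesigning the primers and recheck specificity and coverage. Until the product proves mostly target, report apparent copies that may be inflated, and do not call them conservative.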